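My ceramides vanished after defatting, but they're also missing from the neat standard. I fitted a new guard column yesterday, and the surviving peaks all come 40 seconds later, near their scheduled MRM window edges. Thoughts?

Your ceramides are most likely eluting after their scheduled MRM windows close. The neat standard never went through defatting, so that step cannot explain its loss, and a 40-second delay could easily push them out of view.

Inject the standard with the ceramide transitions unscheduled, and extend the final strong-solvent hold by a few minutes. If the peaks appear, recenter all the windows on the measured times, allow about 60 seconds either side if you can keep ten or more points per peak, and reinject your existing extracts. Check that the divert valve timing covers the new elution times too.

Before settling on those times, check the guard, because 40 seconds is a large shift for a like-for-like replacement. Confirm its phase and dimensions, reseat the fittings, and equilibrate with about 20 column volumes. Lower pressure than usual suggests a leak, while broad or tailing peaks suggest a gap at a connection. Running the standard with the old guard, or none, will show whether the new one is responsible.

If the unscheduled run is still empty without the guard, make a fresh standard and infuse it to check the transitions and source response. Defatting only becomes a suspect if the standard returns and the extracts stay empty, in which case analyze the fat fraction.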